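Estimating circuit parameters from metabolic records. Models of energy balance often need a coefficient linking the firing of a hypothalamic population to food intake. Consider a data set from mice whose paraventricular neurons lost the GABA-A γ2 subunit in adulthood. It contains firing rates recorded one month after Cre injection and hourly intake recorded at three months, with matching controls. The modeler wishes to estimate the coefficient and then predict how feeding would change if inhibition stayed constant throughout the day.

Dividing the change in intake by the change in firing assumes that the same population exists on both dates. It may not. These neurons can appear cleanly disinhibited at four weeks yet die by weeks eight to twelve. Since losing them promotes obesity, the fitted coefficient could even have the wrong sign.

Establish survival before fitting anything. Obtain cleaved caspase-3 staining and reporter-independent neuron counts near weeks four, eight and twelve, with Cre-injected wild types for comparison. Pair firing and intake from the same period, before degeneration starts. Evidence on timing is limited and mostly qualitative, so determine that window locally. Do not simply scale late data by the surviving fraction, because the share of the phenotype caused by death is unknown.

The prediction about constant inhibition needs a different experiment. Inject Cre into adults carrying both floxed γ2 and a Cre-activated constitutive copy. Confirm steady, near-normal protein at four daily time points, inhibitory currents that are present and alike by day and night, and survival through the last measurement. Test the model against these animals.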